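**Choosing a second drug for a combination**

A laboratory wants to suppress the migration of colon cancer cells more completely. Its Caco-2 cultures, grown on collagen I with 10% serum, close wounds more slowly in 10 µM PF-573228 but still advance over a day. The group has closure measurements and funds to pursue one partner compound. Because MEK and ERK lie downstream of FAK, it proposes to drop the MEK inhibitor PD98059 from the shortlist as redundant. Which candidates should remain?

Measure what the FAK inhibitor does to ERK, both early and late, before removing any candidate. The redundancy argument assumes that ERK is already suppressed. Yet in Caco-2 cells, phospho-ERK can exceed baseline within an hour and approach double the control level after a day, while FAK phosphorylation and migration both fall. Even a cautious prediction that serum will hold ERK steady misses this possibility. The evidence comes from a narrow set of conditions, and other lines show lower or unchanged phospho-ERK, so the choice must rest on the laboratory's own cells.

1. Treat cultures with vehicle, each inhibitor alone and the pair, using the conditions and exposure schedule of the migration assay. Let pilot variability determine replication, allowing for noisier late ERK readings.
2. Harvest every group at about one hour and at 24 hours.
3. Blot FAK-pY397, phospho-ERK and both total proteins throughout, because MEK inhibition can also increase FAK phosphorylation.
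4. Express each result as the treated phospho/total ratio over the vehicle ratio from that harvest, and apply two-sided tests. Assess FAK inhibition from pY397.
5. Where a response reverses, add intermediate harvests and compare closure over those intervals. PD98059 can suppress ERK initially and then allow a rebound above baseline, so its effect on movement may reflect only the early hours.
6. Examine any overshoot with several doses and an unrelated inhibitor or knockdown. Persistence supports an on-target effect, although it does not establish feedback as the mechanism.

If ERK phosphorylation is maintained or increased under FAK inhibition, keep MEK inhibition on the shortlist, and let closure under the combination decide its value. If ERK is strongly suppressed at both times, the redundancy argument has some support. Closure measurements with the FAK inhibitor alone cannot distinguish these cases.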